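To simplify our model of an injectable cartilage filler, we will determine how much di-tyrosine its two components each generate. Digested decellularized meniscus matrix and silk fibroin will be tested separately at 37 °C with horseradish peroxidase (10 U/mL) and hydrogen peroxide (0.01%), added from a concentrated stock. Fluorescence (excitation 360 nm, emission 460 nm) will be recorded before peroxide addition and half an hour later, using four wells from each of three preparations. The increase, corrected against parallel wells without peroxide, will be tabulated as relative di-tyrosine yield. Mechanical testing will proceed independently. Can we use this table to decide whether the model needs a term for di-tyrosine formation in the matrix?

What would the table have to mean? A rise in fluorescence must track new di-tyrosine, and a flat reading must mean that little formed. That has to hold in the matrix as well as in silk.

Is the chemistry plausible in both? Silk has about five percent tyrosine and crosslinks readily with these reagents. Collagen has much less, but meniscus digest contains other proteins too. So a small, real yield is possible.

Are the wavelengths right? Di-tyrosine is excited best near 315 nm and emits near 410 nm. At 360 and 460 nm, I would catch only its tail. That may be enough in silk. But meniscus collagen carries its own fluorescent crosslinks and glycation products, and some are bright in this window.

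Doesn't the subtraction remove that background? It does only if peroxide leaves the background unchanged. Peroxidase with peroxide oxidises many compounds besides tyrosine. It could bleach the existing fluorophores or create new ones. Bleaching could cancel a real di-tyrosine gain, or even give a negative yield. Neither the initial reading nor the wells without peroxide undergo that reaction, so neither would reveal it. A good silk signal would say nothing about it either.

Could dilution or well noise be the bigger problem? I doubt it. The stock is concentrated, and replication handles noise. Would mechanical testing settle it? No, because stiffness doesn't identify the bond, and collagen can gel by itself at 37 °C.

I can't say how much the background will change. But I think the risk is substantial, because the expected signal is small beside it. I would not use this table alone to keep or drop the matrix term. I would acid hydrolyse matrix samples treated with and without peroxide, measure di-tyrosine by LC-MS against an authentic standard, and decide from that difference.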